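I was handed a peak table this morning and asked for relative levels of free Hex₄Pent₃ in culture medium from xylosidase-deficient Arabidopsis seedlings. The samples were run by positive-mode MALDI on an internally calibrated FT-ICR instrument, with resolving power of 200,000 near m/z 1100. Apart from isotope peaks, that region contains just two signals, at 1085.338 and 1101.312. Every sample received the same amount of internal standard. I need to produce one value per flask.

I should sum the two signals as sodium and potassium adducts of the same sugar and normalize as usual.

I would hesitate over a 16 Da pair in a routine MALDI-TOF spectrum of free sugars, especially from germinating seeds lacking α-xylosidase. Those can contain substantial oxidized sugar, whose sodium adduct at 1101.333 merges with the ordinary potassium adduct unless resolving power exceeds about 50,000.

My spectra have four times that resolving power, so an oxidized ion would stand apart as its own peak. There is none in the table. Subtracting 1085.338 from 1101.312 gives 15.974 Da, exactly what exchanging sodium for potassium predicts, whereas oxygen would add 15.995 Da. That settles the identity of the heavier signal, and I have no reason to book another run for it.

For each flask, I will add the two areas and divide by the summed sodium and potassium signals of the internal standard. I will report these ratios as relative Hex₄Pent₃ levels and put both measured masses in the table legend.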